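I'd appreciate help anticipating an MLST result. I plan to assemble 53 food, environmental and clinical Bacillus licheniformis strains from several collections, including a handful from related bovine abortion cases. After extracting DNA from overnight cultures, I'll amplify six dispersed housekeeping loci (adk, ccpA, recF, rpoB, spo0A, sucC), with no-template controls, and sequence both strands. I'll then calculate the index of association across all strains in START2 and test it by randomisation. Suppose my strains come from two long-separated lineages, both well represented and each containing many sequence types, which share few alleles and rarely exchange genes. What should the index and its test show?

The index of association responds to the number of loci at which each pair of strains differs. It compares the observed variance of that number with the variance expected if loci were independent, as I_A = V_O/V_E − 1. If alleles were freely shuffled across the whole collection, the index would be near zero and the observed variance would fall within the randomised distribution.

Here, pairs from different lineages will differ at nearly all six loci, whereas pairs within a lineage will match more often. A match at one locus therefore predicts matches at others, inflating the variance. As a rough illustration, take two equal lineages with no shared alleles and a 60% chance of mismatch per locus within each. Even with free recombination inside each lineage, the pooled variance is about 2.2 against an expected 0.96, giving an index near 1.25. Randomisation destroys the lineage structure, so shuffled datasets would rarely approach that value.

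The related abortion isolates could add linkage by repeating the same sequence type. To change the interpretation, however, they would have to supply most of the excess variance. Five identical isolates contribute only 10 of the 1,378 pairs, whereas the division between two diverse, well-represented lineages affects comparisons throughout the dataset. Counting each sequence type once may lower the index, but should not remove the signal.

The index should therefore be clearly above zero and the test significant, probably with the observed variance exceeding all of 1,000 randomisations. This is real linkage disequilibrium, reflecting restricted exchange between the lineages. It does not establish that either lineage is internally clonal, which requires calculating the index separately within each.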